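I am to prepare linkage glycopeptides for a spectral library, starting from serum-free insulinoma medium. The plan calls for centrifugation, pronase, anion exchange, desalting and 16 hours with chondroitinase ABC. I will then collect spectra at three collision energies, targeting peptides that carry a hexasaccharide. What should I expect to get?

These steps select a whole class of molecules and hand the mixture to an enzyme. Anything retained with the substrate has a chance to slow the reaction, leaving less product than pure material would give. Enzymes that detect a diatom's sulfated sugar polymer can give no signal in concentrated, desalted medium, possibly because other retained polymers inhibit them.

My column selects for negative charge, so it will collect DNA and RNA, which even centrifuged medium contains. I could get weak target peaks and leave the most abundant glycopeptides out of the library.

Nucleic acids are known to inhibit chondroitinase ABC, enough that octasaccharides may dominate after 16 hours. I'll therefore give the desalted fraction two hours with benzonase at 37 °C, at pH 8.0 with 2 mM MgCl2 and 1 mM CaCl2, then heat-inactivate and ultrafilter before adding the lyase. For any untreated portion, I'll keep the hexasaccharide targets and add forms heavier by steps of 379.1115 Da.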